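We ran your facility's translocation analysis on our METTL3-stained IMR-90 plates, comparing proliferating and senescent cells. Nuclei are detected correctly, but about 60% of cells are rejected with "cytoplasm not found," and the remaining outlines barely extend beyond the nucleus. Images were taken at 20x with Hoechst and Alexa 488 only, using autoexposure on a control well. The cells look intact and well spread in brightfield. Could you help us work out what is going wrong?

The analysis is most likely using METTL3 staining to find the cell boundary. METTL3 is mainly nuclear, and autoexposure on bright nuclei leaves the cytoplasm near background. Stretch the contrast on a raw 488 image to choose between these fixes:

1. If cytoplasm appears, the threshold is too high. Lower it, or send us a few images so we can switch to a ring about 2 µm wide, starting 1 µm outside each nucleus. This needs no cell outline and may rescue your existing data.
2. If cytoplasm is indistinguishable from background, add a far-red whole-cell stain such as HCS CellMask Deep Red, or phalloidin 647, for about 30 minutes. Reimage the same plates and segment on that channel, which is the most reliable fix for the outlines. Use one 488 exposure throughout, with the brightest nuclei just below saturation.
3. If rejections persist with good outlines, check the size limits and border exclusion. Senescent IMR-90 cells are very large and may need tiled fields.

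Check your antibody before reimaging. Abcam ab195352 can miss cytoplasmic METTL3 in immunofluorescence despite passing knockdown validation, and better outlines cannot recover that signal. If you used it, stain fresh wells with Proteintech 15073-1-AP and check the pattern in your cells by fractionation and blotting, where either antibody works.

Please don't use the current results, because the accepted 40% probably favour cells with brighter cytoplasm. After rerunning, inspect the outlines and compare rejection rates between conditions.

Include secondary-only wells for both conditions, since senescent cells have more green autofluorescence, which can mimic cytoplasmic METTL3. Flattening also changes mean intensities, so confirm any shift in the ring ratio using the nuclear fraction of integrated signal.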